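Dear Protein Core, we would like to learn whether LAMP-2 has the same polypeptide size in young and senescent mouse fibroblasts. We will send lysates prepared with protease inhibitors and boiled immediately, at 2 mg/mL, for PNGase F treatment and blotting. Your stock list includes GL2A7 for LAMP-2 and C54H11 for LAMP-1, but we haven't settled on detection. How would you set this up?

Dear colleagues,

Lysosomal proteases are the usual concern with senescent cells, but your inhibitors and prompt boiling should contain them.

Your comparison does require seeing a molecule after its surface has been remodelled, and selective labels can report an unfamiliar form as nothing at all. In some fly neurons, a vesicle marker misses real output synapses, probably because it mostly follows a different kind of vesicle.

For you, the label is the antibody, and the digested lanes could falsely suggest that the protein is gone. GL2A7 can lose its LAMP-2 signal after PNGase F, possibly because sugars help form its binding site. Not every lab finds this, so please allow for a pilot.

Order an antibody to the unglycosylated cytoplasmic tail, matched to your isoform. We will test it beside GL2A7 on digests and identically handled enzyme-free mocks, using C54H11 to confirm that LAMP-1 shifts. We will then compare your cultures with whichever antibody demonstrably detects digested LAMP-2, expected around 40–50 kDa.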